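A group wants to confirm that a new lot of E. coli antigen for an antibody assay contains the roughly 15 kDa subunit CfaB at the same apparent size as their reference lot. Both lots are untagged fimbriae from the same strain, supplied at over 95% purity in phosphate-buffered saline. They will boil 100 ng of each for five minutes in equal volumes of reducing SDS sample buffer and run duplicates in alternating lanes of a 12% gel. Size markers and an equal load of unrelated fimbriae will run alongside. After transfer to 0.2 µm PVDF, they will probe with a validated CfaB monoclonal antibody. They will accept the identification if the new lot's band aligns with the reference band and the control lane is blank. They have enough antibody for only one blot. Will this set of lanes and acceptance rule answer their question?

A band on this blot carries two kinds of information. Binding by a validated monoclonal antibody identifies the protein as CfaB, and position gives its apparent size. Position can also be shifted by salt, overloading or a tag, but both lots are untagged, highly pure and in the same buffer, and 100 ng is a light load. Boiling in reducing SDS buffer should release the subunits from both preparations equally. Alternating duplicates would expose a tilted or curved run, because the reference bands would disagree with each other.

The small size of the subunit deserves more thought. Small proteins can pass through a membrane during transfer, although 0.2 µm PVDF retains them well and this load is ordinarily ample for detection. A failed transfer would also remove the reference band, so it could not lead to a false acceptance. Could two different sizes appear aligned? That happens when proteins travel together at the dye front, and 15 kDa is towards the lower end of a 12% gel's useful range. It is normally still resolved, however, and the markers will show the separation achieved. A difference of a few residues could escape notice, but the claim concerns only apparent size.

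The unrelated fimbriae test whether the detection reagents stick indiscriminately to this amount of fimbrial protein. A blank lane cannot exclude every cross-reaction, yet an impostor would have to come from the same strain, bind the validated antibody and migrate with CfaB. That is a remote possibility in a purified fimbrial preparation. The blot will not establish equal potency or intact assembly, and the group is claiming neither.

Having antibody for only one blot gives no reason to complicate it, since the reference, replication, markers and negative control are already on the same membrane. An aligned band with a blank control lane would justify high confidence that the new lot contains CfaB at the reference size. The group should run the blot and apply the acceptance rule as planned.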